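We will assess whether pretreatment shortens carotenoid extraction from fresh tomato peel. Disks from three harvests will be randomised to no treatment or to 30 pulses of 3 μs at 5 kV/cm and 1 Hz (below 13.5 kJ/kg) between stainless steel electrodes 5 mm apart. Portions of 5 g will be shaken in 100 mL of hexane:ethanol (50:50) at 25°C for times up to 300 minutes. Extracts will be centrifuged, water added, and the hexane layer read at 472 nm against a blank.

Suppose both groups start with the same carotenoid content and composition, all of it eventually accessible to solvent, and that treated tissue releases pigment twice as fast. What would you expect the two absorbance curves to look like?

Your curves will track extracted pigment provided that both groups give the same absorbance per unit of carotenoid, so I would first ask whether the pulses could degrade or isomerise it. Your energy input warms wet tissue by only about 3°C at most, and the field is on for just 90 μs in total. Electrode reactions can release some iron and oxidants, but lycopene is largely held as crystals inside chromoplasts, away from the electrodes. Masking a twofold rate difference early on would take a loss approaching half the pigment, and I would expect a few percent at most.

The other consideration is the reading range. At roughly 100 μg of lycopene per gram of peel, your portion would put about 10 μg/mL into 50 mL of hexane, giving an absorbance above 3 in a 1 cm cell. Richer peel would read higher still. Routine dilution into the linear range deals with this and prevents a false plateau.

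I would therefore expect two rising curves that level off towards the same absorbance, with the treated curve starting about twice as steeply and reaching any given fraction of the plateau in half the time. For approximately first-order release, the treated sample will be at 75% when the control is at 50%, and at about 94% when the control is at 75%. The gap will widen and then close. If the control is still rising at 300 minutes, it will finish somewhat lower, which reflects unfinished extraction and does not mean that treatment increased the total available.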